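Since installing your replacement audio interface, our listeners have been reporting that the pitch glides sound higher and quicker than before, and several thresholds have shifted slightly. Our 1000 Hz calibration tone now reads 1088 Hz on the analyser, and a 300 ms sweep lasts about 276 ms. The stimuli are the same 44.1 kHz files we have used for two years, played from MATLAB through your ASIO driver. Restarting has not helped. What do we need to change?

Your 44.1 kHz files are being played at 48 kHz. The ratio of those rates is 1.088, which turns 1000 Hz into 1088 Hz and 300 ms into 276 ms. The new interface is probably still at a 48 kHz default, or something is holding it there. Work through these steps, replaying the calibration tone after each until it reads 1000 Hz.

1. Close MATLAB, open the interface's control panel, release any sample rate lock and select 44.1 kHz. Set the clock source to internal, since an external digital input or word clock can impose 48 kHz. If you need external synchronisation, change the master device's rate instead.

2. Reopen MATLAB and check that your code explicitly requests 44100 when it opens the device, ideally using the rate returned by audioread. Watch the control panel during playback. If it jumps to 48 kHz as your script starts, look for a hard-coded or default rate.

3. If the rate is greyed out or keeps reverting, another program may be holding the device. Close browsers and conferencing software, send Windows sounds to another output, and set the interface's Windows playback and recording formats to 44100 Hz.

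4. If the interface must stay at 48 kHz, convert the stimuli with y = resample(x,160,147) and play them at 48000. This preserves the intended pitch and duration. Check for clipping and keep the originals.

Once the tone is right, confirm that the sweep lasts 300 ms and recalibrate the sound level, because the replacement may have a different output gain that could also affect thresholds. A tone check at the start of each testing day will catch any recurrence.

Flag every session run since the swap. Those stimuli were about 1.47 semitones higher and 8% shorter, with glide extents unchanged in semitones but 8.8% larger in hertz. You can relabel them with their true values, but rescaling will not undo any perceptual effect, so retest listeners whose thresholds need direct comparison with earlier data.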